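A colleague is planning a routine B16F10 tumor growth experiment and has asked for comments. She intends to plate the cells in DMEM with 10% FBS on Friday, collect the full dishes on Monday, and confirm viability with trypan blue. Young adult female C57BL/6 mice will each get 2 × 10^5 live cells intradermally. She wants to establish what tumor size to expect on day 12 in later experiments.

The dose and endpoint are fine, but the weekend of unattended growth should go. Cultures at about 80–100% confluence contain dendritic cells and give black pellets. That color looks natural for melanoma, yet in at least one stock handled as she proposes, it means smaller day 12 tumors than a gray to white pellet gives. Overgrowth is the probable cause. Her trypan blue count could look excellent while her baseline comes out too low.

She should make the first split after thawing at 50–60% confluence, then seed 1.5 × 10^6 cells in 8 mL per 10 cm dish. Splitting roughly every day will keep each dish under 80%, or about 6 × 10^6 cells. After 3–5 passages, she should look at the pellet and inject if it is pale and at least 95% viable. Even then, a spread of about 5–15 mm in diameter is typical.

I recommend rescheduling around daily splits and keeping a spare vial, which she should thaw in place of injecting any culture that has gone black.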